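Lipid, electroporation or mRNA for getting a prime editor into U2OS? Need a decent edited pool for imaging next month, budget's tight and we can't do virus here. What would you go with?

I'd electroporate plasmid, provided you can borrow an instrument. U2OS takes it well, and plasmid is cheap enough to allow a second attempt within the month.

On a Lonza 4D, start with SE solution, program DN-100 and 200,000 cells per 20 µL, using about 800 ng PEmax, 200 ng epegRNA and 80 ng nicking guide plasmid. Use concentrated, endotoxin-free DNA and get the cells into warm medium promptly. For small edits, adding MLH1dn often helps because U2OS has active mismatch repair.

Compare three or so pegRNAs in the first week, with a GFP control to distinguish poor delivery from poor design. If you can, include a puromycin resistance plasmid and select from 24 hours for two to three days, at around 1 to 2 µg/mL, checking that this kills untransfected cells. Sequence around day 5 to 7, then expand and freeze the best pool. Allow a week of recovery before imaging so that morphology settles and any fluorescent marker fades.

Without an electroporator, use Lipofectamine 3000 with the same selection. Delivery is usually lower, but it is the cheapest route. Editor mRNA with synthetic pegRNA is often gentler and more efficient, but the RNA is expensive, so I'd save it for a proven design if plasmid toxicity is the obstacle.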